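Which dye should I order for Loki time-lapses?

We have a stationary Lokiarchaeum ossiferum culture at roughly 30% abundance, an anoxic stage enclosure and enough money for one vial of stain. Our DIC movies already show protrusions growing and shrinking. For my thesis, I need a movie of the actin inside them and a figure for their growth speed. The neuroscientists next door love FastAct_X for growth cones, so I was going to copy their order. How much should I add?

Order the original SPY650-FastAct instead, without the X. What excels in neurons need not work on Asgard actin. FastAct_X, like SiR-actin, gives very little signal in your species, whereas the original lights up both the body and active protrusions. Use 1 µl of stock per millilitre of culture, and give it a minimum of three hours in a sealed anaerobic chamber before exciting at 640 nm. That gets you the actin movie. Take the thesis speed from unstained DIC recordings of that culture, because labelled protrusions grow only about half as fast.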